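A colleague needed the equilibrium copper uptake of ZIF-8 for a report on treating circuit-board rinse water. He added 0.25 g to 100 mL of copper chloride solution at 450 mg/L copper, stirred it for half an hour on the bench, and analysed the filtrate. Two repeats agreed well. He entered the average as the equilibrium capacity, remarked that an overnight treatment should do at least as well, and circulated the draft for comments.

The overnight claim does not follow from these measurements. ZIF-8 can transform in copper solution and return some captured metal to the water, probably because binding is weak and the framework collapses. Under conditions like his, uptake could end up a fifth to a quarter lower. Repeats stopped at the same moment cannot reveal that, and a generous dose does not rule it out. Experience varies among laboratories, so he should check his own powder instead of subtracting a fixed amount.

He should relabel the entry as 30-minute uptake, then collect promptly filtered samples every 5 to 15 minutes through 90 minutes, and at 2, 6 and 24 hours. Dissolved copper rising from a minimum by more than replicate scatter signals release. Once several successive late concentrations agree, he should subtract their mean from the starting concentration and multiply by volume over initial mass. That is the equilibrium uptake, and any peak is transient.

A pseudo-second-order fit cannot describe a decline. Before-and-after diffraction, with copper and zinc balances on the weighed, digested residue, will show whether the final figure belongs to a transformed solid.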